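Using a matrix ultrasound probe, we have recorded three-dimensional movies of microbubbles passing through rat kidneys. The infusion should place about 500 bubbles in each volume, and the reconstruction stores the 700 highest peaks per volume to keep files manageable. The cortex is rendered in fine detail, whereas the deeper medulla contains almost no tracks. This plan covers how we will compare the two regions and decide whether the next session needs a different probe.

We will first rebuild the same volumes with only the 700-peak restriction lifted. Although 700 exceeds the predicted bubble number, cortical echoes and clutter may take every place and erase the medulla. If organized vessels emerge above the background of an avascular region, processing hid them. That image will include false points and will serve only for diagnosis. For density, we will correct motion, filter tissue and subtract the avascular intensity standard deviation before localizing without the restriction. We will consider slow flow or another probe only if the medulla stays blank.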